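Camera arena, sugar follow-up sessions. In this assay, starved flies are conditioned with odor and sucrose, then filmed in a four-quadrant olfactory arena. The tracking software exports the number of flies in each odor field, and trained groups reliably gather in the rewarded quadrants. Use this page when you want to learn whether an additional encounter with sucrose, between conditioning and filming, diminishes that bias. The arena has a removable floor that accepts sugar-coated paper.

Sucrose alone weakens a learned odor preference only in some surroundings. Housing vials support the effect and T-maze tubes do not, so sugaring the arena floor could leave scores misleadingly high.

1. Line agar vials matching the starvation housing with dried sucrose paper. Copy the housing closely, because its critical feature is unknown and merely leaving the training context is not the explanation.
2. Keep these vials clear of the odor lines, because a new smell during feeding protects the memory.
3. Transfer flies in for five minutes, three hours after conditioning. Give siblings plain paper simultaneously to account for handling.
4. Rest both groups on sugar-free agar to maintain hunger, and film at six hours.
5. Compute (flies in rewarded quadrants − flies in the others) / total. Average reciprocal sets to cancel odor bias, collecting at least ten replicates per condition.
6. Verify that five minutes of ordinary food leaves scores unchanged, since satiety could mimic weakening.
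7. Validate any on-rig feeding against vials before adopting it, because the evidence is limited to one laboratory and does not establish that arenas work.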